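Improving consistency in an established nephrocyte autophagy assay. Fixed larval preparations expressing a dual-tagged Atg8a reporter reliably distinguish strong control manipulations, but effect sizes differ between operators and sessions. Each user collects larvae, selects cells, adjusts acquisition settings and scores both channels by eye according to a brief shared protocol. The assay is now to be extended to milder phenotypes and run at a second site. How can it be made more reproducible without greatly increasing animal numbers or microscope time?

Replace scoring by eye with blinded, scripted analysis, and stop users adjusting acquisition settings, as these are probably the largest sources of variation. Having everyone score the same 20 existing images will show how much comes from scoring alone.

Measure background-subtracted whole-cell GFP, reading lower values as more autophagy. Nephrocytes seem to degrade the reporter too fast for dependable puncta or mCherry scoring. This may not hold everywhere, so check that Tor RNAi lowers GFP and Atg5 RNAi raises it.

Standardise larval age, density, food, temperature, UAS dosage, fixation time, mounting pH and delay before imaging, since GFP can recover after fixation. Select cells by position without viewing the reporter, and treat each larva as one replicate.

Run negative and positive controls every session, interleave groups, and include session in the statistical model. For mild phenotypes, spread the same animals over three or more sessions.

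Calibrate the second microscope with fluorescent beads, then have both sites test a weak, blinded control. Compare effects relative to local controls, since raw intensities won't transfer.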